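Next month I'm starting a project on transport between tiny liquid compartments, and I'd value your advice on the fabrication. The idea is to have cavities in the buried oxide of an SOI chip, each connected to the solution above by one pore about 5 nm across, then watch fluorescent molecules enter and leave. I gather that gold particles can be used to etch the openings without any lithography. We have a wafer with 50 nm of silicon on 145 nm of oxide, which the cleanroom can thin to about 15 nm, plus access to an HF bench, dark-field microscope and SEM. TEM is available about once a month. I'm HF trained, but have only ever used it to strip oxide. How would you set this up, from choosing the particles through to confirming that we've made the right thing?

Keep the peroxide very low, or gold can travel sideways and cut slits, even in HF-rich baths that drill bulk silicon straight.

I'd thin to 15 nm and use 200 nm citrate gold, since in silicon this thin, oversized particles leave 4 to 5 nm pores. Attach them with polylysine, several microns apart, and check by dark field.

Etch for about 60 seconds in freshly mixed water, 49% HF and 30% peroxide, 160:320:1 by volume. Gold opens the pore, then HF hollows out the oxide. Small splashes can kill, so use 10 to 20 µL drops and get this mixture approved separately, including vented waste. Check a test chip by SEM, halving the peroxide if you see slits. Remove the gold with iodine/iodide, and keep working chips wet to protect the roofs.

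Look for circular cavities a few hundred nanometers wide, optically and in cleaved SEM sections. Book TEM now to size pores in released membranes. Finally, confirm access with dye, using fast detection because escape may take only tens of milliseconds.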